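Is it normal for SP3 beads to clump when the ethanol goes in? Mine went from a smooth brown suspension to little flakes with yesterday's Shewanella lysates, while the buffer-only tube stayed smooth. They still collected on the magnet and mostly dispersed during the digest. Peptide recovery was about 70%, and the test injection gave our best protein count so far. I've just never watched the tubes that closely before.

Yes, that's normal, and it's how SP3 works. Ethanol makes the protein aggregate onto the beads, which sticks them together into flakes. Your buffer-only tube stayed smooth because it had no protein, and the flakes dispersed as trypsin digested what was holding them together. With 70% recovery and your best protein count, I wouldn't change anything.

Just avoid pipetting the flakes, since they stick to tips and take your protein with them. Mix on a shaker instead, and make sure they're all submerged in the digestion buffer.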